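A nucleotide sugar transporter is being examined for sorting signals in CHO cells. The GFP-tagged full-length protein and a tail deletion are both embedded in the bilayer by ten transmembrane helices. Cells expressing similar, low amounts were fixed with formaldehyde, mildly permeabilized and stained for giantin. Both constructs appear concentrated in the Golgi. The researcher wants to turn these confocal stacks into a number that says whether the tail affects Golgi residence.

Begin with what contributes to the image.

1. Let G be the amount of transporter in the Golgi and E the amount elsewhere. The desired share is G / (G + E).

2. Let processing preserve fractions a and b of those signals. The image then reports aG / (aG + bE), which matches the true share when a and b are equal.

3. Ask when they would differ greatly. For a protein cycling on and off membranes, E is largely soluble and can wash away. Then b is small, and poor targeting can look normal even if other mutants look dispersed. Loosely bound protein can also be lost, lowering a and hiding real targeting. Such proteins need their share measured live before any domain is judged.

4. Apply this to the transporter. Both forms span the bilayer ten times, so neither has a soluble pool. Missorted molecules would sit in other membranes, such as the endoplasmic reticulum or cell surface, and be fixed there. Thus a and b should be similar and approximately cancel. The existing stacks are suitable.

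5. Build a Golgi mask from giantin alone, starting at the image mean plus five standard deviations. Inspect the masks, settle on one rule, and outline each whole cell.

6. Subtract background and, using unsaturated stacks, calculate 100 × summed GFP inside the mask / summed GFP in the cell.

7. Compare the constructs over roughly 20–30 cells each from independent transfections. Matching shares, with a narrow confidence interval on the difference, mean that the tail is dispensable for steady-state Golgi residence. A lower share means that it contributes.

The cancellation is approximate, and reports on processing effects are mixed. A quick live look at the GFP can check it, but nothing here calls for delaying the usual fixed-cell analysis.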